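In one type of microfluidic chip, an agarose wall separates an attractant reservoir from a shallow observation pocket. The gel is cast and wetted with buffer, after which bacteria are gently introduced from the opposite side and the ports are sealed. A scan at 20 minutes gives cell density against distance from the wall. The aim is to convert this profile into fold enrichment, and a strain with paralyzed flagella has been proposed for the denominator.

Put a swimming strain lacking the relevant receptor in the denominator. The reason follows from how the pocket fills.

Suppose loading leaves a stagnant, cell-free layer of width w against the gel. Random motion gives a mean squared displacement of 2Dt, so crossing takes about t = w²/(2D). For an illustrative 50 µm, swimmers with D = 300 µm²/s need about four seconds. Paralyzed cells with D = 0.2 µm²/s need about 6,000 seconds, yet the scan comes at 1,200.

Now divide each profile by its distant plateau, calling the responders R(x), the receptor mutant S(x), and the paralyzed cells P(x), with x measured from the gel face. S has had time to flatten to about one. P still climbs from near zero to its plateau. Consequently R/P blows up near the wall even when R = 1 and nothing is attracted. The useful measure is E(x) = R(x)/S(x), at matched times.

The layer is a proposed explanation from another chamber design. Check yours without attractant: inert cell-sized beads should leave an immediate gap that swimmers enter.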